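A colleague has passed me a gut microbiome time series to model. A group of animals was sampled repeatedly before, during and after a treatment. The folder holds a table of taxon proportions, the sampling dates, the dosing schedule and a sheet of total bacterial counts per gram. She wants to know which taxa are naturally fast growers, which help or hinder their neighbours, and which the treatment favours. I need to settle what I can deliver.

Tables like this arise because sequencing reads a sample of the DNA, preserving each taxon's share and losing the community's size. Size still drives the dynamics, though. For shares p, load N, treatment u and reference D, Lotka-Volterra gives:

d log(pᵢ/p_D)/dt = (gᵢ − g_D) + N Σⱼ(Aᵢⱼ − A_Dj)pⱼ + (Bᵢ − B_D)u

Fitting only the table pretends N is always 1. My instinct is to worry about A, which N multiplies. Yet under wide load swings it is growth, g, that can lose all agreement with an absolute fit. A survives fairly well and B best. Perhaps the intercept soaks up the omitted load, though that explanation is untested.

My deciding calculation is therefore the variance of N, taking N as each count over the overall mean. A value well under 1 is reassuring. If it approaches or passes 1, I won't name fast growers from proportions.

Next I'll smooth the K taxa with (p + ε)/(1 + Kε), starting at ε = 0.001, and multiply by N to recover abundances. Among taxa that never disappear, the one with the smallest variance of Δlog p/Δt becomes D.

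I need two regressions: Δlog(pᵢ/p_D)/Δt on preceding shares and treatment, and Δlog abundance/Δt on preceding abundances and treatment. Both get ridge, because elastic net could zero different coefficients and muddy the comparison. I'll tune the g, A and B penalties separately, leaving out whole animals.

After subtracting D's parameters from the absolute results, I'll correlate the fits class by class. For reporting treatment effects, I'll subtract the coefficient of the taxon steadiest under treatment. Finally, I'll test held-out forecasts against assuming nothing changes, remembering that good forecasts won't vindicate g.

I should warn her that these coefficients are differences, that small ones may have misleading signs, and that log-ratios cannot capture real extinction or colonization. The threshold has little evidence behind it, and none far above 1. My own comparison will show consistency at most, without establishing biological truth.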